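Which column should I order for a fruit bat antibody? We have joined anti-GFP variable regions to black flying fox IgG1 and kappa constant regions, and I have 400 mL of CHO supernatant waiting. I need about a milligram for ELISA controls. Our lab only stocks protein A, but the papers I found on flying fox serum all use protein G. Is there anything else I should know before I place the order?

Use the protein A you already have. Recombinant black flying fox IgG1 gives functional antibody on either resin, although equal yield and capacity have not been established.

Your papers describe serum, which may hold several subclasses with different preferences. Your cells make just one, so its Fc decides the matter. The mixture explanation is untested, but the serum preference clearly does not exclude protein A for this IgG1.

Clarify the supernatant and load it below the column's capacity. Wash with 25 mM Tris, 25 mM NaCl, pH 7.4, then elute with 100 mM sodium acetate, 150 mM NaCl, pH 3.0. Neutralise promptly and exchange into PBS. Protein G would typically need harsher elution, around pH 2.7.

Save the flow-through and compare it with the load and eluate on a reducing gel or blot. Follow the heavy chain near 50 kDa, because surplus free light chain can pass through even when capture is good. Place that order only if substantial intact antibody remains unbound.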